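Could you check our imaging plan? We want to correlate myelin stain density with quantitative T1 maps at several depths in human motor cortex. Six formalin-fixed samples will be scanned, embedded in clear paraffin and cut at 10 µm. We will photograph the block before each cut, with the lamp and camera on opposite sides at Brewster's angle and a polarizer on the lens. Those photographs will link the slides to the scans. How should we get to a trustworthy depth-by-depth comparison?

Human neocortex in paraffin shows weak contrast and prominent vertical stripes when lit exactly at Brewster's angle. That leaves little anatomy to register, and a misplaced boundary would pair myelin and T1 values from different depths.

Start with camera and lamp each 57° from the surface normal, and turn the polarizer to pass the s-polarized reflection. Then raise only the lamp a few degrees, aiming it down at the block. Contrast improves, and gray and white matter swap brightness order, so identify them by anatomy. My hunch is that surface reflection drowns the tissue signal at exact alignment, though the offset might just be dodging ordinary glare.

Watch an edge where tissue slopes under the wax, since a larger offset can expose buried tissue. Some stripes will stay. As a first try, I'd run column normalization and Fourier masking separately, each with median filtering, and keep the cleaner version.

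Lock the lamp at the smallest offset that gives clear contrast. Register slides to that stack and the stack to MRI, and only then sample your depth profiles.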